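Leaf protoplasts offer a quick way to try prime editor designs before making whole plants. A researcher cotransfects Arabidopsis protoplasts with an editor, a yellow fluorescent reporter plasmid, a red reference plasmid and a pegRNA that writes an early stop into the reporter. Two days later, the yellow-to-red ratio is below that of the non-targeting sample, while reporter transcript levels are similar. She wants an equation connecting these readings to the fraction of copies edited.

Determine that fraction by deep sequencing, as exact-edit reads over all aligned reads, and run the same pegRNA with an H840A nickase that lacks reverse transcriptase. The reason follows from how the signal arises.

Let N be the normalized non-targeting signal. A nickase aimed at the reporter can remove a fraction b of the protein without editing. Transcript levels need not fall, so they cannot reveal b. The nickase sample gives

K = N(1 − b).

The full editor also silences a fraction e of the copies, giving

P = N(1 − b)(1 − e).

The obvious calculation therefore yields

1 − P/N = e + b(1 − e).

This exceeds e by b(1 − e), roughly doubling it when b and e are small and similar. The added sample separates the terms:

b = 1 − K/N, and e ≈ 1 − P/K.

This model is unvalidated. It supposes that the effects multiply, both enzymes share the same b, and edited copies emit nothing. Measure b afresh for each pegRNA in protoplasts, check the estimate against sequenced replicates, and trust the reads where they conflict.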